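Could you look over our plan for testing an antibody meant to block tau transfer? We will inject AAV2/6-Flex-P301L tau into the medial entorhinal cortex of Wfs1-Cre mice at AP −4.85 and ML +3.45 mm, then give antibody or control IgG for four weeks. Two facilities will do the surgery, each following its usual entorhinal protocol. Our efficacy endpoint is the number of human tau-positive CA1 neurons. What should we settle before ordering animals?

Have both facilities inject at DV −3.3 mm. That depth gives CA1-selective spread, while −3.7 favors the dentate gyrus and weakens CA1 labeling despite the same Cre driver. A few deep injections in the treated arm could mimic protection.

Support for this shift is limited, so each facility should first try both depths with a Cre-dependent reporter, stain for Wfs1 and reelin, and locate the terminals.

Randomize treatment within each facility. Afterward, classify injections by center and ventral extent, blind to treatment and hippocampal signal. Estimate efficacy within dorsal placements and report ventral ones separately.

Score both subfields in sagittal sections about 0.9 to 3.2 mm lateral. Count somata at least twice as bright for human tau as negative neurons in the same image, and divide by area. Report CA1 density alongside CA1 minus dentate density. A negative difference suggests redirected spread.

Finally, verify that tau is mostly entorhinal at one week, and probe for transgene RNA. CA1 expresses Wfs1, so stray virus can produce tau there without transfer.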